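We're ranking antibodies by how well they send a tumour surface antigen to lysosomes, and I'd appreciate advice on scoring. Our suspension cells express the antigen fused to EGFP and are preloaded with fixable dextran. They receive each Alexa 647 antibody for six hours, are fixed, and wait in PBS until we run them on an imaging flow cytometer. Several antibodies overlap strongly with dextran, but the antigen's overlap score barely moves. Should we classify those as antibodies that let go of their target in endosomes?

Your cells go from fixative to PBS to the cytometer without ever meeting detergent. EGFP retains under a tenth of its brightness at lysosomal pH and can remain dark after fixation, whereas Alexa 647 keeps shining. An antibody that delivers its antigen perfectly could therefore earn exactly these scores.

Before ranking, split each fixed suspension. Incubate one aliquot in neutral PBS containing 0.25 mg/mL saponin for 20 minutes at room temperature, and the other in PBS alone. Run both in neutral buffer with unchanged laser powers and masking rules, alongside no-antibody and untransfected cells. Compare background-corrected EGFP intensity under the dextran mask. Don't substitute LAMP-1 in one arm, since it also marks late endosomes.

A gain with saponin reveals hidden delivery, in which case you should rank on the permeabilized samples. Where nothing appears, test lysosomal protease inhibitors and a noncompeting antigen stain before inferring release. The effect is thinly documented, and lingering acid has not been proved responsible, so try the split on a few antibodies first.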